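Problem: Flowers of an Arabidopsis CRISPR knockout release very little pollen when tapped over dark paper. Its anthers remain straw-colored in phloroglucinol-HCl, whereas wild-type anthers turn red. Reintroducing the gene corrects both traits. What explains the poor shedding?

The usual answer, "reduced lignin likely impairs dehiscence," assumes a closure nobody has observed. Phloroglucinol mainly detects coniferaldehyde residues, so unstained anthers can retain lignin autofluorescence and open normally while their pollen aborts. Rescue can correct two independent defects.

Alongside wild type, section stage 11–13 anthers from at least three plants and apply Alexander stain to intact anthers. Blame dehiscence only if opening is late or absent with pollen inside. Timely opening with green, collapsed grains indicates abortion. Until you have looked, report the cause as undetermined.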